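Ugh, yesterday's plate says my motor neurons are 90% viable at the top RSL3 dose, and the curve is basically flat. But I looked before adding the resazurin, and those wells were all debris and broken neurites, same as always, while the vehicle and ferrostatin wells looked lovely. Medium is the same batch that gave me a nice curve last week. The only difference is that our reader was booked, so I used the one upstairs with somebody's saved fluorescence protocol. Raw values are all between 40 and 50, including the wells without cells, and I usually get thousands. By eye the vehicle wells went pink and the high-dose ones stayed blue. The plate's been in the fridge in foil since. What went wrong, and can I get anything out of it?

The upstairs protocol almost certainly wasn't measuring resorufin. Pink wells reading the same as cell-free ones points to the wrong wavelengths or, less likely, very low gain or the wrong read position. Your 90% is just background divided by background, and the plate is probably recoverable.

1. Today, let it reach room temperature in its foil, clear any condensation and bubbles, and photograph it.
2. Read it on your usual reader. If you must go upstairs, set about 560 nm excitation and 590 nm emission, top read, lid off, with the correct plate type and gain set on a vehicle well.
3. Check that vehicle wells read well above the cell-free wells, then subtract that blank and normalise to vehicle.
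4. If fluorescence still fails, read absorbance at 570 and 600 nm, take the difference, and subtract the same difference for the cell-free wells.

Cold slows the reaction without stopping it immediately, so the healthiest wells may have plateaued and shifted your apparent IC50. If the curve resembles last week's, keep it as supporting evidence of killing and ferrostatin rescue, but leave it out of pooled IC50s. If the colour contrast has gone, repeat the plate.

Save your own named protocol upstairs for the next time your reader is booked.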